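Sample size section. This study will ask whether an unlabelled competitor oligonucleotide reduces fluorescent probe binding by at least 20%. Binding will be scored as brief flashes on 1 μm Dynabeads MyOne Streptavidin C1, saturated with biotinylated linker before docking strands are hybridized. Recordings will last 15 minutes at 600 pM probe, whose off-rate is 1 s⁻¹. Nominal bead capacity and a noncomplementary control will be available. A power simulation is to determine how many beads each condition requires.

Power will rest on measured sites. Beads of this type and preparation yield about a thousandfold fewer accessible sites than nominal capacity, so using capacity would understate counting noise.

We will record a competitor-free pilot, merge consecutive detections into events and subtract control background. Each bead's site number will start at events/0.54, assuming the DNA origami on-rate of 10⁶ M⁻¹ s⁻¹, and be adjusted until simulated binding matches its events. These counts need not be absolute. We will feed their distribution and the same on-rate into the power simulation and adopt the resulting bead number.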